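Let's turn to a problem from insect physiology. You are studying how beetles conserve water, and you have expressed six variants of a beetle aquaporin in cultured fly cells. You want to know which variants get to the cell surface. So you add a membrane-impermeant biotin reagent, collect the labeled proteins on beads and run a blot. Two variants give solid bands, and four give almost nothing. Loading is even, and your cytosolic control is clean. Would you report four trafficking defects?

The strength of each band is the product of two things: how much protein is at the surface, and how readily it takes the label. Sulfo-NHS reagents need reactive amines, chiefly lysines, outside the cell. A protein without them can arrive perfectly well and stay nearly invisible, while your loading and leakage controls look fine. Lipid-tagged mouse TMC1 labels poorly at the surface, for instance, though its human counterpart labels well. Lysine accessibility is the likely reason, but that hasn't been tested.

So begin with a predicted structure of each exact construct. Cross off extracellular lysines that are buried, lie against the membrane or form salt bridges. Are any left? Do your variants leave them undisturbed? Does a version known to reach the surface label far better than one held in the ER? You need three yeses to believe that blot.

If you don't get them, go to the confocal microscope. Fuse mCherry to each variant's C terminus and coexpress EGFP-CAAX to mark the plasma membrane. Do the same for surface-targeted and ER-retained versions of the parent. Pick cells blind, take sections with a clear edge, and hold your acquisition and thresholding rules constant.

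Now, for each cell, add up the green intensity in pixels where both colors pass threshold. Divide by all the green intensity above threshold. That is a thresholded Manders coefficient. Cells vary a lot, so let the spread of your controls set your sample size. Rank by means across independent transfections, and call anything within replicate variation a tie.

Remember that this separates large differences. Fine ranking hasn't been validated, and overlap doesn't prove insertion. Finish by isolating plasma membranes and blotting your leaders, normalizing to Na/K-ATPase. Other organelles contaminate these preparations, so probe for an ER marker and compare with the retained control. When images and fractions both show delivery, a weak biotin band is no reason to reject a variant.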